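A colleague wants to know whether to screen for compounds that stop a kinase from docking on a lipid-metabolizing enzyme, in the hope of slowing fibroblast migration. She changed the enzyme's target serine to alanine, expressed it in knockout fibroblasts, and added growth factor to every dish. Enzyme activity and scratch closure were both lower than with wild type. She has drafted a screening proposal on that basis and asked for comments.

Replacing a serine can remove an enzyme's ability to work as well as its phosphorylation site, and stimulated samples alone cannot distinguish the two. If this mutant is dead, slow closure shows only that migration needs the enzyme. A docking blocker that leaves basal activity intact might achieve nothing.

At Ser-505 of phospholipase D1, alanine reportedly eliminates basal activity, whereas the bulkier glutamine preserves it and makes the useful mutant. One site cannot predict another, so she should test both residues before committing to the screen.

She should assay cells without growth factor, at matched expression, and compute (M − V)/(W − V) from the mutant, wild-type and empty-vector activities. A value near one, judged against replicate spread, qualifies a mutant, while a value near zero rules it out. If neither qualifies, these mutants cannot justify the proposal.

She can then repeat both assays with and without growth factor, adding a catalytically inactive control and confirming kinase activation and loss of phosphorylation. Normal resting behavior with a lost response would support the screen.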